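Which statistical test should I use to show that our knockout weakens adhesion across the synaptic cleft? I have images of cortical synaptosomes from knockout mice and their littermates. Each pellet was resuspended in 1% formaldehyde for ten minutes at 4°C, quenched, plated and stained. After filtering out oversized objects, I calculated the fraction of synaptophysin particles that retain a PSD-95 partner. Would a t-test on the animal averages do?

Your synaptosomes met formaldehyde while they were still in suspension. That clumps them, even at 1%, in the cold and with a quench. A terminal that lost its real partner can pick up an unrelated PSD-95 particle, and the pair is small enough to pass your filter. This could hide or mimic an adhesion defect. The size of the error is unknown, and no test on those averages removes it.

Prepare fresh samples in ice-cold PBS without Tris. Fix for 10 minutes with 2–2.5 mM ethylene glycol bis(succinimidyl succinate), known as EGS, freshly dissolved in dry DMSO. Quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C. Give the particles an hour on polylysine glass, which holds them by charge without a spin.

Aggregates also form before fixation, so keep pelleting and delays minimal and equal between genotypes. For each genotype, combine separately dyed aliquots before processing and look for particles with both dyes. Check also that pairing does not climb with plating density. If those controls look clean, comparing per-animal fractions is reasonable.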